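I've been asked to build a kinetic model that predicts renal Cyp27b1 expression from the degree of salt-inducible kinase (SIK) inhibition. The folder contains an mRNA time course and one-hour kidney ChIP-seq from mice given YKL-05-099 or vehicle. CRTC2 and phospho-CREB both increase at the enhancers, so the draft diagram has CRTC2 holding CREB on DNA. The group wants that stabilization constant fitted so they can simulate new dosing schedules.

Before fitting that constant, I need to know whether its arrow exists. SIK inhibition releases CRTC2, whereas CREB phosphorylation comes from protein kinase A, downstream of parathyroid hormone (PTH). In a whole mouse, this drug can raise PTH enough to rival a hormone injection at these enhancers. My constant could absorb a severalfold endocrine effect, and every simulation would inherit the error.

First, I need serum from half an hour through 24 hours, with draws at one and three hours. Some groups see no acute PTH rise with SIK inhibitors, so I must establish what happens at our dose. Steady calcium and phosphate won't settle it. I also want FGF23, which can rise and may suppress later expression.

Second, I'll request groups given matched vehicles, PTH, YKL-05-099, and SK-124. The last has an unrelated scaffold, and our serum measurements must confirm that it leaves PTH alone. These first two steps largely decide the model's structure.

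Third, each treatment needs its own clock. I'll center pilot time courses on 30 minutes for PTH chromatin, an hour for inhibitor chromatin, and three to six hours for inhibitor mRNA. A one-hour PTH control could look blank.

Fourth, I'll get both ChIPs in every group and compute normalized treated density divided by normalized vehicle density per enhancer. I'll look at raw counts before believing large ratios.

Fifth, I'll assign arrows. Whatever both inhibitors do goes provisionally under SIK. Whatever appears only with PTH and the PTH-raising compound goes under a separate hormone input, provided CRTC2 recruitment shows that SK-124 worked.

Sixth, I'll ask for PTH receptor blockade, since two compounds can also differ in potency or off-target activity. If phospho-CREB gain disappears while CRTC2 recruitment persists, I'll replace the stabilization term with measured PTH. Other doses and loci will need their own data.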